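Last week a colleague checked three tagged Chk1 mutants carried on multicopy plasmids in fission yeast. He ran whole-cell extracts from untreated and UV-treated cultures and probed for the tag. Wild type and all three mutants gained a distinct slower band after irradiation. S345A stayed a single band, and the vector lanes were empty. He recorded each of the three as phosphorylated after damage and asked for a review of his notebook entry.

Doublets like these arise because DNA damage triggers phosphorylation of part of the Chk1 pool, and those molecules move more slowly through the gel. The tag antibody recognizes both forms, so an upper band appears once enough protein has been modified.

This readout causes trouble when the upper band is missing. With multicopy expression the shifted fraction is small, and a mutation may lower it beyond detection without abolishing phosphorylation. Such a mutant needs immunoprecipitation from about 10 mg of extract, followed by phospho-S345 and tag blots, before anyone calls it negative.

Here, each of the three mutants gained a distinct band after UV. The signal was plainly strong enough to see, and the controls behaved properly, so there is no apparent negative to pursue. The entry can stand as written, and he can move on without enrichment.

His conclusion is also suitably narrow. It says that the mutants are phosphorylated after damage, without claiming that they support a normal checkpoint or would behave identically when integrated. I would sign it off.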